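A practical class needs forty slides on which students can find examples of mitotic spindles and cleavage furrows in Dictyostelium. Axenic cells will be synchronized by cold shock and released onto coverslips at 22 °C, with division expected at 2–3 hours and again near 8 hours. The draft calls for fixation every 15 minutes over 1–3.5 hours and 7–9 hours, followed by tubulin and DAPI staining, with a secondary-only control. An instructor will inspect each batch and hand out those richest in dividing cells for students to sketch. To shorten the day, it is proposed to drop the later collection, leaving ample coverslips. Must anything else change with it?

The later collection would catch a second round of division, by which time differences in cycle length should have spread the cells out. Its spindles and furrows would look like those of the first round, probably with fewer at any one moment. What you give up is therefore mainly a second chance at good slides.

Suppose the early batches look rich in dividing cells. Could that appearance mislead? Axenic Dictyostelium often contain several nuclei, and two touching cells can resemble a furrow, so DAPI and outline alone might fool someone. Tubulin staining separates these cases, since an interphase radial array looks quite different from a spindle between separating chromosomes. Cold can disrupt microtubules, but they regrow quickly on warming, well before the expected peak. The secondary-only control covers background from that antibody, and an instructor sees the material before the students do.

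Now suppose the early batches look sparse. The wave might have fallen between samples, but with eleven time points at 15-minute spacing, a wave spread over roughly an hour is unlikely to slip through. It might have come late, but collection already runs half an hour beyond the expected window. Or synchrony might be weak, in which case the second round would hardly rescue it. Even a low percentage of dividing cells leaves examples on a coverslip carrying thousands, and the students only need to find and sketch them. Nobody is estimating a mitotic index or measuring cycle length, for which selecting the best batches or losing the second peak would matter.

Furrows are brief and may be most plentiful slightly after spindles, but the closely spaced batches let the instructor choose for both. You also have ample coverslips without the later collection, so supplying forty slides does not depend on it, and nothing in the early fixation or staining does either.

Drop the 7–9 hour collection and keep the rest of the protocol as drafted.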